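Ten minutes at 16,000 g will pellet the endoplasmic reticulum of a permeabilised cell, but leave little transport vesicles afloat. Call that liquid "cytosol", and proteins still shut inside vesicles seem to have escaped across a membrane.

Or take milk-secreting organelles, and wash them with alkaline carbonate to leave only membranes. Some soluble protein lingers, possibly trapped or aggregated, and gets called membrane-bound. Each time, turning up together is mistaken for belonging together.

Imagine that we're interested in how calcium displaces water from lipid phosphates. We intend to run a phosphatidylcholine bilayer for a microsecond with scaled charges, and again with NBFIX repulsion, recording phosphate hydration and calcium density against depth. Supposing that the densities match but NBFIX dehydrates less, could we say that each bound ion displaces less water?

Notice that our denominator comes from shared whereabouts, and such totals include things that were never attached. A depth slice is our fraction, and water-wrapped calcium is the stray protein collected with it. We'd overestimate the bound ions, and blame each for doing too little when there may simply be fewer.

And on phosphatidylcholine there are far fewer with NBFIX. It hinders direct contact while ions remain at that depth, so the profiles can still agree. Biochemists must fractionate again, but we need only reanalyse. Count calcium within 0.325 nm of any phosphate or carbonyl oxygen, each ion once, and plot the number per lipid against bulk concentration. Then use that count as your denominator.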